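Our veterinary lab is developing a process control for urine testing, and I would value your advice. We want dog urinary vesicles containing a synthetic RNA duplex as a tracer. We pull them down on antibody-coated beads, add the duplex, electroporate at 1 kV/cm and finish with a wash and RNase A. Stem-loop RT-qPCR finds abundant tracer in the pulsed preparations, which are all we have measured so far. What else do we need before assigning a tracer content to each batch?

Much of that tracer could be on the beads, where duplex RNA can persist despite digestion. Assigning a value now risks overstating the vesicles' content.

First, change the order of additions. Give the captured vesicles 5 minutes at room temperature with 25 µg/mL poly(A), in half your buffer, to occupy the binding sites. Follow with the remaining buffer and tracer at 10 ng/µL. Prepare unpulsed tubes with and without poly(A) to see whether background falls.

Second, pulse blocked material briefly at both 1 and 3 kV/cm, having checked that the buffer does not arc. The stronger field may put more inside. Keep cleanup and storage identical.

Third, compute E^(unpulsed Ct − pulsed Ct) for the tracer, where E is amplification per cycle, and divide by the same quantity for an endogenous reference. Values above one that grow with field support loading, provided detergent plus nuclease destroys the signal.

The recipe is untested for canine urine, as is releasing loaded vesicles from the beads, so validate both before issuing batches.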